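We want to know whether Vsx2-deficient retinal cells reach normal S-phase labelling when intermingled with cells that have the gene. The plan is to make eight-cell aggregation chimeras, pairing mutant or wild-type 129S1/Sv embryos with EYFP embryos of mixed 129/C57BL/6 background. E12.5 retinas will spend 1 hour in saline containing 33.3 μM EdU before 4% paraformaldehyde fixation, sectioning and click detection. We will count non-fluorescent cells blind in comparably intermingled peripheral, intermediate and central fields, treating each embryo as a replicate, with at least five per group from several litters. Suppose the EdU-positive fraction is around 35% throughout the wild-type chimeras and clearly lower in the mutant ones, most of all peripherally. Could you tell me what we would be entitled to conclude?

A one-hour EdU pulse marks cells that are in S phase during that hour, so the labelled fraction reflects how many cells are cycling and how much of their cycle is spent making DNA. Aggregation places the non-fluorescent cells among neighbours with functional Vsx2, which lets you ask whether those surroundings can make up for the missing gene.

One might wonder whether the mixed-background EYFP cells are poor neighbours that hold proliferation down. However, both groups have the same partner and are scored in comparably intermingled fields, so any general depression would also affect the wild-type 129 cells. Those cells label at about 35% throughout, a healthy figure for embryonic retina. The partner tissue evidently supports proliferation and does not account for the gap between genotypes.

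You would be entitled to conclude that Vsx2-deficient cells do not reach normal S-phase labelling at E12.5, even when intermingled with cells that have the gene, and that the shortfall is greatest peripherally. With blind counts and embryos as replicates, this is good evidence for a cell-autonomous requirement for Vsx2 in normal retinal proliferation, with the strength of that requirement varying by region.

The measurement does not distinguish a longer G1 from fewer cells remaining in cycle. It also leaves room for partial help from the neighbours, which you would measure against non-chimeric mutants. What it establishes is that normal neighbours are not sufficient to restore labelling.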